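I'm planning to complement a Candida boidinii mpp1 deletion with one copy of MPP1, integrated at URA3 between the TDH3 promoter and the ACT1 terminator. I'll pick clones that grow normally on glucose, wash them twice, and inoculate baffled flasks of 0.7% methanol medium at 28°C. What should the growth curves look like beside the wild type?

Your design swaps a gene that responds to the new medium for one that isn't induced by it. When cells adapt by making much more of a regulator, a housekeeping promoter can leave them short at the moment of greatest need, and everything downstream is then underexpressed.

Here the regulator is Mpp1, and downstream lie alcohol oxidase and dihydroxyacetone synthase, which make and consume formaldehyde. Mpp1 accumulated on glucose declines after the shift, and even three TDH3-driven copies yield less transcript than the induced native gene. Your glucose screen will reveal none of this, so you could end up blaming a perfectly good coding sequence.

Expect a flat curve, because a single TDH3-driven copy does not support methanol growth in this yeast. Three copies give slow growth with lingering formaldehyde. Build verified strains with one, two and three copies, alongside a native-promoter complement, and compare MPP1 and target transcripts hourly through the first four hours. Follow growth for several days, assaying the supernatant with Nash reagent. A brief formaldehyde peak is normal, persistence suggests imbalance, and none in a stalled culture suggests little methanol oxidation. If no dosage matches the control, or you need a normal response to methanol concentration, use the native promoter.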